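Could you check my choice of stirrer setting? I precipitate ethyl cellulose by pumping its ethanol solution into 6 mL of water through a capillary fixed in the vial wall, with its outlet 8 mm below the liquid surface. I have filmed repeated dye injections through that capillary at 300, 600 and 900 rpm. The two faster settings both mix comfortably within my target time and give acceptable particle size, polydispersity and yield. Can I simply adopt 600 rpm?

Yes, adopt 600 rpm. A speed comparison needs more care when feed arrives as drops, because a fall of a few centimetres can shorten mixing as much as doubling the speed, provided stirring is strong enough. Height and speed then have to be tested together. Your capillary discharges beneath the surface at a fixed position, so nothing falls, and your films already represent the way you make the particles. Write the speed, stir bar, liquid volume and pump rate into the protocol, and go ahead with your batches.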